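How can a real defect pass a careful test? Arabidopsis seedlings slightly short of the hormone auxin grow nearly normal roots on flat plates in steady light. On upright plates, after three dark days and four light ones, their roots wander and the tips degenerate. Nobody knows why.

Related dairy bacteria can conceal their differences too. Two strains may digest themselves equally slowly in buffer at 30 °C, yet separate at 37 °C. Adding detergent erases the gap, possibly by making their membranes leaky. These cases share a pattern: the surroundings decide whether a difference shows.

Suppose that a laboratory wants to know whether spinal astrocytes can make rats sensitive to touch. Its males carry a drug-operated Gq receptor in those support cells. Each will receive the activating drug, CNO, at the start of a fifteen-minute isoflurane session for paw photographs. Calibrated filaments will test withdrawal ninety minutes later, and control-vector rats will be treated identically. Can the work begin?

The trigger is to be pulled in unusually quiet circumstances, and an effect that depends on a second influence goes missing when a protocol leaves that influence out. The sleeping rat is this experiment's flat plate or cooler buffer. Deprived of footsteps and contact, it will probably wake with normal thresholds, and the astrocytes will be wrongly acquitted.

Unlike the seedlings and bacteria, the rat needs its extra ingredient within minutes. Touch and movement at the onset of activation seem to determine whether pain-carrying synapses strengthen or, without them, weaken. Anesthesia can thus abolish hypersensitivity measured well after waking, and anesthetizing the controls equally cannot bring it back.

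The photographs should move to another day. Habituate the rats, inject 3 mg/kg intraperitoneally while they are awake, and let them roam at once. Keep handling uniform, log fifteen minutes of activity, and test at about 1.5, 4.5, 24 and 48 hours.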